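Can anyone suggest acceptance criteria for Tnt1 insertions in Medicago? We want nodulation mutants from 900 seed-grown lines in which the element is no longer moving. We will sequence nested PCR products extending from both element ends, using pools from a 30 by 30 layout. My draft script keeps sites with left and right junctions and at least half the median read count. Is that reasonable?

Measure how evenly your ends are recovered before committing to that script. With Mutator in maize, most sites favor one end more than tenfold, about a quarter show only one, and insertions differ several hundredfold in abundance. Your criteria would remove many sites there. Yet an insertion detected in both a row and a column usually has counts within twofold. How closely Tnt1 follows this is something your first libraries can tell you.

Collect row and column tissue from opposite sides of each plant, in the hope of restricting any somatic insertion to one pool. Merge the two junctions to one coordinate using Tnt1's own target-site duplication length, and record the reads from each end. Sum them and divide by the pool's total. Make a provisional call whenever a site occupies exactly one row and one column, regardless of ends, abundance or count agreement.

Next, take about 20 calls your script would reject and 20 strong, two-ended calls. Test each by locus-specific PCR in several progeny, since a single plant can miss a segregating insertion. If the rejects confirm about as often, drop both filters. If they do worse, confirm them individually before screening for nodulation.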